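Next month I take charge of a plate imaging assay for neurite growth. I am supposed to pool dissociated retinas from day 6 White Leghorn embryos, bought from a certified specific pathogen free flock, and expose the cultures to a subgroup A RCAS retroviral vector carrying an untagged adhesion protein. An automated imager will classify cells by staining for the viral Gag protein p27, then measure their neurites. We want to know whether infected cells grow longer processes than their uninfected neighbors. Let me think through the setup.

The imager will produce its two groups by asking whether each cell's p27 signal crosses a threshold. It has no way to tell where the protein came from. My cells come straight from embryonic retina, and in some certified White Leghorn flocks that tissue stains for Gag at day 6 without any vector. If the staining persists in culture, uninfected cells will enter my infected group and distort the comparison. Flockmates can differ, so one positive embryo could seed a whole pool, and last week's blank well would not clear this week's preparation.

I therefore need to examine the flock before making cultures.

First, I'll fix about eight uninjected day 6 embryos and keep them separate. I'll stain every fifth 10 μm cryosection through their retinas with Charles River rabbit anti-p27 at 1:1000. Known infected tissue will show that the stain works, and a secondary-only slide will expose nonspecific signal. I'll look closely, since the background can be just a column of two or three cells. Adding a p19 stain would not help, as the two proteins appear together, and genomic PCR for p27 does not predict staining.

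Second, if the eight are blank and the controls behave, I'll use p27 for effects that recur across preparations. Eight embryos miss a one-in-ten rate about 40% of the time, so every pool will get unexposed wells, and any one-off finding will need a second marker. Each new flock gets its own screen.

Third, if any embryo stains, I'll switch to a flock that passes or validate chicken anti-RSV A antiserum, Charles River 523501, which works for subgroup A at 1:5000. The detection conditions are less certain. I would begin with an overnight incubation at 4°C and fluorescent anti-chicken IgY, including a secondary-only control because embryos contain their own IgY. Once it labels known infected material and leaves uninjected Gag-positive patches blank, I'll have the imager classify cells on that channel.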